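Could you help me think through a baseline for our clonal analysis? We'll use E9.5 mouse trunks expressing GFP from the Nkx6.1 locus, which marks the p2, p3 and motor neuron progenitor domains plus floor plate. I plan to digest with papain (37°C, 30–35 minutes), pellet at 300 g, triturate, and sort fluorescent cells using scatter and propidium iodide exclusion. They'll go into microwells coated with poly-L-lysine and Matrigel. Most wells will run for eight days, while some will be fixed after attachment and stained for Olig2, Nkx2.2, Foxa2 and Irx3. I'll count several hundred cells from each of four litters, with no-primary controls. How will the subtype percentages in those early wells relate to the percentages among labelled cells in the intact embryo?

They should match fairly closely, so the early wells are a reasonable baseline. You will lose cells during digestion, sorting and attachment, but the percentages shift only if one subtype is lost much more readily than another. Even shrinking a 40% population to 30% would require its recovery to be roughly a third lower than that of the rest. That is unlikely at E9.5, when these are neighbouring cells in a thin epithelium, without long axons to tear, and papain releases them gently. Fixing soon after attachment also leaves little time for division or identity changes. Expect sampling scatter of a few percentage points per litter around the embryonic proportions.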